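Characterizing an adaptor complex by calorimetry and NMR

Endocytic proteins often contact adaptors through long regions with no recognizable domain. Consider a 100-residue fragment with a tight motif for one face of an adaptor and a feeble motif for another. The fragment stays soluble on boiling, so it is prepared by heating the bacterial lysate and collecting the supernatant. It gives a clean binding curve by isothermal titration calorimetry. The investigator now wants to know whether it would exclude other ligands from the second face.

Remaining soluble does not show that a fragment has survived heating unchanged. A chain without a domain may still contain local structure that presents two motifs together, and cooling may not restore it. Calorimetry can conceal most of this loss, since the tight motif supplies most of the binding energy. An affinity change of only a few fold may accompany a loss of tenfold or more in competition at the second site.

The chief remedy is to prepare the fragment natively. Lyse cold with lysozyme and exclude heat, urea and guanidine through to storage. For a His-tagged construct, start with 50 mM phosphate at pH 8 and 300 mM NaCl, adding 10, 20 and 250 mM imidazole for lysis, washing and elution. Prepare a variant lacking the feeble motif and one with a disabled tight motif by the same route. Measure overall binding for all three by calorimetry, which has no washes to exaggerate differences in dissociation rate.

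Next, examine the second site separately. A fluorinated peptide specific for that site can serve as an NMR reporter. Titrate it with each adaptor batch to obtain its dissociation constant, Kd, and its shift change at saturation. In fast exchange, bound reporter B equals total reporter L multiplied by the observed fraction of that change. Now titrate in the fragment. With total adaptor P and fragment C, free adaptor is R = Kd × B/(L − B), bound fragment is X = P − B − R, and the competition constant is Kc = R × (C − X)/X.

Cooperating motifs give a Kc near the calorimetric dissociation constant, and deleting the feeble motif weakens binding. Poor cooperation gives a much larger Kc and little effect of deletion. A simple shortage of active protein weakens both measurements alike.

How widely this damage occurs is unknown, and truly flexible linkers should escape it. If heating is indispensable, compare the product with a small native batch in the reporter assay, and check intact mass to exclude loss of a terminal motif.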